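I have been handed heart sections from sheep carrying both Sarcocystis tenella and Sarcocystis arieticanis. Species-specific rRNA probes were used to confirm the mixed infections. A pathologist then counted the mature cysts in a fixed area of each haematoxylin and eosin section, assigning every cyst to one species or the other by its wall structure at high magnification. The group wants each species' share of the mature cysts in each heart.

My first thought is to divide each count by the sum of the two. Is there any reason that sum would be the wrong total?

There would be if the counts came from the probes. A species probe can pass its controls and still leave parasites unlabelled in co-infected tissue. Those parasites drop out of the sum, and the better-detected species looks more common than it is. I would then need a genus probe on an adjacent section from every heart, and I would report any shortfall as unassigned.

But these probes only confirmed the infections. The numbers came from a routine stain that shows the cysts of both species, and every cyst was identified by its wall. A cyst that hybridized poorly had the same chance of being counted as any other, so a genus probe has nothing to correct here.

I will calculate A/(A + B) for each heart, where A is the S. tenella count and B is the S. arieticanis count. I will report that share and its complement, with the raw counts and sampling uncertainty.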